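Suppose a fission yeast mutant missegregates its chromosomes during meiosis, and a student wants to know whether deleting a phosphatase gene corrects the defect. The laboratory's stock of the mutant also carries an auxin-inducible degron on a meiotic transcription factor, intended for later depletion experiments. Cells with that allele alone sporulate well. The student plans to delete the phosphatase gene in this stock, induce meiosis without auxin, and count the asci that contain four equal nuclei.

A suppression test must account for every altered gene, including one that is merely tagged. In budding yeast, an uninduced degron lowers Ndt80 about tenfold, even without TIR1. Otherwise normal cells barely change, yet about half of spo13Δ cells regain their second division. Good sporulation therefore cannot show that a tag is neutral in a mutant.

How often other tagged proteins behave this way is not established, so test the fission yeast allele directly. Build the segregation mutant and the double mutant, each with and without the tag, and score all four together without auxin. Blot tagged and untagged samples from matched meiotic stages with an antibody against the transcription factor itself. An anti-tag antibody would miss the untagged reference.

Read the counts against the untagged single mutant. If adding the tag improves segregation, report the tag as a suppressor. If the untagged double mutant improves, credit the phosphatase deletion. If only the tagged double mutant improves, report a joint effect of the two alleles.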